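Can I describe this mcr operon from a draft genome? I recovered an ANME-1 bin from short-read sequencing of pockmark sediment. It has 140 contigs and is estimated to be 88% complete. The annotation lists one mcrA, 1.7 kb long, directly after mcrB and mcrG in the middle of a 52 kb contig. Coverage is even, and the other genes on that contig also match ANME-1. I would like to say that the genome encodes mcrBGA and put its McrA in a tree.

Yes, report the operon and build your tree.

ANME-1 annotations need extra work when the only listed mcrA is about 1.4 kb and lies apart from mcrBG. Such a gene can be a second, truncated copy flanked by XerC/XerD-type integrases, while the operon copy survives as an unannotated fragment at a contig end. In that case you would inspect the short gene's neighbors and search the raw DNA after mcrG.

Your gene is 1.7 kb, the expected full length, and it follows mcrBG well inside one contig. The operon copy is already accounted for, so there is no missing remnant to recover.

Proceed as usual. Give the contig, coordinates and strand of the three genes. Align the translated mcrA with full-length McrA references from ANME-1 and suitable outgroups, trim poorly aligned columns, and infer a maximum-likelihood tree with branch support. In the paper, write that the MAG contains an intact mcrBGA operon and that no other mcrA was annotated. Give the completeness estimate alongside, as you would for any draft genome.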